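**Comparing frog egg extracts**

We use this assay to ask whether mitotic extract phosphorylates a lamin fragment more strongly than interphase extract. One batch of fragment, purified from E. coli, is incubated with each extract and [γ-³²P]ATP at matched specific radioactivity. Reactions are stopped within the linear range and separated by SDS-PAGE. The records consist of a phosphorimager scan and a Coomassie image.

1. Use the fragment as purified. Phosphate acquired in bacteria can inflate a mobility-shift readout, but it is unlabeled and gives no signal here, so phosphatase pretreatment is unnecessary.
2. Measure the fragment's radioactivity and subtract local background, because the remaining counts represent phosphate added during incubation.
3. Divide by the fragment's Coomassie intensity to correct for loading.
4. Report the mitotic-to-interphase ratio directly. Any previously occupied sites could lower total incorporation, but both extracts received the same batch, so the comparison stands.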